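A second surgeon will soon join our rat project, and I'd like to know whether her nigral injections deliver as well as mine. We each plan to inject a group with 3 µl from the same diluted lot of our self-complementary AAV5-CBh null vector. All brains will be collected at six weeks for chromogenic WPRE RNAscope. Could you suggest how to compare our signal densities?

Your readout suits this question. Weak null signal becomes hard to interpret when it is set against the α-synuclein vector, which stains more densely even when the null dose is 50% higher. You are both injecting one null lot at one dose with one survival time, so whatever causes that gap applies equally to both groups. There is no need for extra titering or tissue DNA measurements.

Randomize rats between surgeons, interleave the operations, and use the same coordinates and infusion rate. Process matching midbrain levels in shared staining runs with control probes. On coded slides, outline the nigra and measure signal per unit area using fixed settings. Null staining tends to look dotted, so choose a threshold that captures small puncta. Average within each rat, then compare the surgeons' means and variability against a tolerance agreed in advance.

If one surgeon's values are consistently lower, read that as poorer delivery and review needle placement and backflow. If they agree within your tolerance, share the surgeries between you.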